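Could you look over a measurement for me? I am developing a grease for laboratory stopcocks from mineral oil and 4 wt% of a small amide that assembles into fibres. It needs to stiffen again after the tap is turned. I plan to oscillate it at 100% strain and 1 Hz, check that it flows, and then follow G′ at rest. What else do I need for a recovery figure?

A recovery figure compares stiffness before and after one particular disturbance, and making a gel flow does not mean you have disturbed it severely. In silicone oil, a fibrillar amide gel can come back almost entirely from 100% strain but reach only about a tenth of its original measured G′ after long shearing at 700%. If your mineral oil grease shares that behaviour, your plan would flatter it badly.

Choose a linear probe strain from a sweep spanning 0.01% to 1000% at 1 Hz. Then run two fresh loadings at 100% and two at a strain representing the tap, trying 700% if you cannot estimate it. Give all four the same program, such as three cycles of 10 minutes shearing and 50 minutes probing.

Keep the edge in view. If slip or escaping grease is lowering the reading, the network could be healthier than it looks, so accept a large loss only when it repeats on roughened plates with an undamaged edge.

Quote two figures, each calculated as 100 × recovered G′ / initial G′ and labelled with its strain and timings.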